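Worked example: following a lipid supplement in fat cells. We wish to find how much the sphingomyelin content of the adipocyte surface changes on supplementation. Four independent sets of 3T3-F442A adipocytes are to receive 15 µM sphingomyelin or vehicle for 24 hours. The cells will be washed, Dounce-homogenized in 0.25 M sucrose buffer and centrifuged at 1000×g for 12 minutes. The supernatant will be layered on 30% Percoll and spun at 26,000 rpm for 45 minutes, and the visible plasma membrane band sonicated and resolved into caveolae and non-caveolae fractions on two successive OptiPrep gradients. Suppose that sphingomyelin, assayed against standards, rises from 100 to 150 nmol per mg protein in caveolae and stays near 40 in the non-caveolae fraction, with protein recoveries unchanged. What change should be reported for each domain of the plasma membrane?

I first wonder whether internal membranes could supply the rise. Nuclei mostly pellet at 1000×g, and Percoll removes most microsomes. Endoplasmic reticulum and nuclear membranes are also poor in sphingomyelin, though Golgi is richer. If contaminants made up a tenth of the caveolar protein, they would need to gain 500 nmol per mg, five times the starting caveolar level, to explain the increase. That is unlikely, particularly with unchanged protein recoveries.

Next I compare supply with demand. Ten millilitres of medium holds 150 nmol, while roughly 10 to 20 µg of caveolar protein needs only 0.5 to 1 nmol extra, so the supplement will not run out. That excess makes carryover conceivable, but free lipid aggregates would have to survive washing and band with dense plasma membrane in Percoll before floating with caveolae. I think incorporation over 24 hours is likelier, although this assay cannot distinguish it from tightly adsorbed lipid.

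I would report a rise of 50 nmol per mg protein, or 50%, in the caveolae fraction, and no detectable change from about 40 nmol per mg in the non-caveolae fraction. The increase for the whole plasma membrane will be smaller, depending on each domain's share of its protein.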